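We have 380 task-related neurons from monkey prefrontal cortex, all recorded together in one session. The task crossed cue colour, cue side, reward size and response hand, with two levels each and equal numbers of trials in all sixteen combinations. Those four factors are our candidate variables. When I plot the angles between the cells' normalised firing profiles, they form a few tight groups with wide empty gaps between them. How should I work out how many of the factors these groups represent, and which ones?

Choose the set of factors that maximises adjusted mutual information (AMI) with your clusters, and report its size as your estimate.

That maximum can undercount when correlated variables have neighbouring clusters, or when pooling sessions with different preferences smears the groups together. In those circumstances, the count needs separate support. Your balanced design makes the factors uncorrelated, and a single session involves no pooling. The tight, separated groups you describe fit with this, so the ordinary procedure is appropriate.

1. Average each neuron's firing within the sixteen conditions. Centre these vectors and the four factor vectors, then scale them all to unit length.
2. Document the grouping by testing whether nearest-neighbour angles are smaller than in random data.
3. If cells may prefer either level of a factor, add each response's mirror image. An encoded factor should then usually produce two opposite clusters. Decide now how you will treat a two-cluster solution, since mirroring can produce one by itself.
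4. Run spherical k-means with two to ten clusters, including the odd counts. Call each resulting partition U.
5. For each of the fifteen non-empty subsets of factors, assign every response to the signed factor with the greatest cosine similarity. Call this partition V.
6. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is the mutual information between the partitions, E[MI] is its value expected by chance, and H is entropy. You have one pool, so no averaging across pools is needed.
7. Look over the full grid of cluster and factor counts, and jackknife the neurons to assess the stability of the peak.

Give the peak subset as your answer, with the best subset at each other size alongside it. A factor with its own distinct clusters should improve the match enough to outweigh the chance correction, so you have no reason to enlarge the winning set.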